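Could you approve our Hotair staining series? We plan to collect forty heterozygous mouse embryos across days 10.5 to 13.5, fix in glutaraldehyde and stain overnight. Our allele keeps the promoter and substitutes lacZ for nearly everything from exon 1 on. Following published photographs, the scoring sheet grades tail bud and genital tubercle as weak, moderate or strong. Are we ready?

Your sheet assumes that pictures of one reporter predict another at the same gene. Alleles with different breakpoints retain different DNA, however, and a shared promoter may not compensate for missing regulatory or splicing signals.

Although the mechanism is unproven, Hotair shows just this split. A short replacement starting in exon 2 stains those two tissues. A near-complete one like yours gives the same knockout phenotype but fails to report. Your scorers would be forced to call background "weak".

Hold the series, and trace which allele each photograph shows. Add "no specific staining" to the sheet. Then stain about five day 12.5 heterozygotes for up to 24 hours, with wild-type littermates and a proven lacZ line. If yours are blank while that line stains and stage-matched wild types contain the RNA, run the series by in situ hybridization.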